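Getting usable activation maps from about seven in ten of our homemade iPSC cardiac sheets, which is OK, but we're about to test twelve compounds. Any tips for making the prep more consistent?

I'd tighten cell purity and seeding first, then qualify every sheet before dosing. Seven in ten is workable, so there's no need to rebuild the protocol.

- Use batches above roughly 85% cTnT positive, replated within a fixed age window. A large frozen bank with one vial tested per lot removes much of the variation.
- If you don't purify, try replating on days 12 to 18 and mapping at least 10 days later, since cells dissociated after about day 20 can reconnect poorly. That cutoff may vary by line, so check whether your failed sheets were replated later.
- Seed by viable count at your best density, typically 200,000 to 300,000 cells/cm². Strain out clumps, remix between sheets and let cells settle for 15 minutes before moving them.
- Stick to one lot each of matrix and B27, and never let the coating dry.
- Fix the recording day, time since feeding and dye loading, and measure temperature in the bath.
- Set acceptance criteria beforehand, such as 1:1 capture, no block or re-entry, and baseline velocity within 20% of the batch median.

Your past failures will show where to start. Holes or peeling suggest coating or seeding, whole bad batches suggest differentiation or replating age, and weak signals from beating sheets suggest loading.

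For the screen, plate nine sheets for every six you need. Use cumulative dosing against each sheet's baseline, and spread each compound across three differentiations. Include time-matched vehicle and a positive control, such as flecainide for conduction, on each day. If peeling remains the main loss, record a few days earlier.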